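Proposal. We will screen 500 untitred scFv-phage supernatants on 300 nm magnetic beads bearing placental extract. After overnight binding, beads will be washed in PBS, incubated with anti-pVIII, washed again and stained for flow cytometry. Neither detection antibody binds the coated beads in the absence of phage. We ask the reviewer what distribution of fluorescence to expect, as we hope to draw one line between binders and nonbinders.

Review. Antibody cross-reaction with placenta is the familiar objection, and the phage-free beads dispose of it.

A clean dividing line also requires the negatives to resemble one another. Where their concentrations vary and some fraction adheres regardless of specificity, negatives spread upwards into the positives. Here, stray phage will survive the first wash and then meet a full dose of antibody. I would expect a smeared distribution, with nonbinders near 10^10/mL among the apparent hits.

I recommend deleting that first wash. Add anti-pVIII at 1 µg/mL to the undisturbed binding mixture, shake for an hour at room temperature, and spin and wash afterwards. This can keep background low across 10^8 to 10^10/mL, probably because the unbound phage act as a sink for excess antibody. Enough labelling remains to identify binders, although any cost in sensitivity is unmeasured. Please include a pilot of both sequences, using serially diluted phage lacking scFv and a known binder, and adopt the later wash if its background proves flatter and the binder stays distinct.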